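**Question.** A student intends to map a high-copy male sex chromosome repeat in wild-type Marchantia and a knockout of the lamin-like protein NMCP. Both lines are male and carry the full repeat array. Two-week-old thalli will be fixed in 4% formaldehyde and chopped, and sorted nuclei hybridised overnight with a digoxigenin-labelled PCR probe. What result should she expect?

**Model answer.** The obvious worry is too little target in the knockout, but both lines carry the whole array. More troubling is that detection depends on access, in treated samples that are organised differently. A treatment that obstructs binding sites makes their owner seem to vanish. Amyloid fibrils grown with an amphipol polymer barely light up their reporter dye, possibly because the polymer coats its binding grooves.

Here crosslinks may obstruct the probe, although that is untested. Which genotype suffers cannot be deduced, but it is known that this knockout can lose its signal under fixation that works for wild type. She should therefore expect blank or poorly labelled mutant nuclei, easily mistaken for loss of the repeat.

She should instead start both genotypes at 0.1% formaldehyde (125 µL of 16% stock in 20 mL), piloting 0.3% and 1% alongside and checking detection rates and nuclear outlines. On limited, qualitative evidence, 0.1% should show a compact, peripheral locus in wild type and a decondensed, internal one in the knockout.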